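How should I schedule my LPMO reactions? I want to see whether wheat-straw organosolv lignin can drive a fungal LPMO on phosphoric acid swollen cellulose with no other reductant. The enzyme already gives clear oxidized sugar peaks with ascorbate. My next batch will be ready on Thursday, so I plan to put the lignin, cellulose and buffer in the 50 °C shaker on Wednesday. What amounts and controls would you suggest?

Weigh the lignin on Wednesday, but leave it dry and mix everything, enzyme included, on Thursday. Soluble phenolics seem to carry the electrons, so a head start sounds helpful. Yet a warm day with cellulose can lower the oxidized sugar yield even if you remove nothing. Don't soak and rinse the lignin either, because the washed solid supports only traces.

Per milliliter of pH 5 buffer, use 10 mg lignin, 20 mg cellulose and 0.5 mg LPMO. Get the enzyme into every tube equally soon after wetting, keep both liquid and solids, and shake for 24 hours at 50 °C. Run no-enzyme and no-donor blanks and a 1 mM ascorbate reference, which should give more product by anion-exchange chromatography.

The evidence on timing is thin and labs disagree, so check it with your materials before relying on advance mixing. Run replicate premixed and fresh tubes for the same time after enzyme addition. Divide the premixed blank-corrected oxidized peak area by the fresh one, and premix only if you get about one or more.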